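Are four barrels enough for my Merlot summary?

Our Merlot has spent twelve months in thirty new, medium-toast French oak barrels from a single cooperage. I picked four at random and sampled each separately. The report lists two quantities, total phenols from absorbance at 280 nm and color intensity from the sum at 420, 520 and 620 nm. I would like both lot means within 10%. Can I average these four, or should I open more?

Both of your quantities come straight from absorbance readings, with no subtraction of sulfite-resistant color. Dozens of barrels can become necessary when total anthocyanins in aged wine are estimated by that subtraction, since the small remainder magnifies barrel differences. Your report includes no such estimate.

Phenols and color intensity typically have a between-barrel coefficient of variation near 3%. Four barrels then give a 95% interval of 3.18 × 3/√4, or about ±5%. Go ahead and average them, and report each interval using your own observed spread.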